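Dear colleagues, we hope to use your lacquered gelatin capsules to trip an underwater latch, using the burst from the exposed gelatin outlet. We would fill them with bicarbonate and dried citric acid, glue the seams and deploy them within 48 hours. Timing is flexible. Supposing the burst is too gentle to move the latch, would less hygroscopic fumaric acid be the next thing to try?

Both choices favour shelf life over reaction speed, in a device whose closure is soaking as it waits. A closure that water gradually undermines holds back less pressure the later that pressure comes.

This probably explains why drying citric acid, whose own water helps generate the gas, leaves only about two fifths of the burst pressure. Fumaric acid is also too slow, so a second failure might persuade you to redesign a perfectly good latch.

Go to undried citric acid monohydrate, with 1.2 times its mass of bicarbonate, about 420 mg in all for size 000. For 48 hours, dry air is protection enough. Assemble at 15–19% relative humidity, heat-seal in foil with that air inside, and store at room temperature without desiccant. Then try five stored capsules on the latch.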